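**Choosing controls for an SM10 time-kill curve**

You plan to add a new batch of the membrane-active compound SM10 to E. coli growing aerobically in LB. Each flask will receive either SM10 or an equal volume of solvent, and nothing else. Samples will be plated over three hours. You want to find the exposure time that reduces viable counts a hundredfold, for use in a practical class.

**Background:** A colony count reflects the combined action of everything in the flask, including reagents added to probe a mechanism. That matters when the iron chelator dipyridyl is used to ask whether radicals cause death. In an E. coli strain growing in aerated rich broth, dipyridyl increases SM10 killing and radical probe signal, although it does not kill by itself. Labs working with other compounds have had different outcomes, so anyone using it that way should check the probe signal and compare killing with and without oxygen.

**Diagnosis:** Your flasks receive only SM10 or solvent, and your question concerns how quickly cells die. There is no chelator to alter the killing and no claim about radicals to support. An ordinary time-kill curve answers the question.

**Procedure:**

1. Grow three independent cultures to the same early exponential density, using the strain, medium and temperature that the class will use.
2. Split each culture between two flasks, matching volume and shaking speed, and take a starting sample.
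3. Add SM10 to one flask and solvent to the other.
4. Sample at 15, 30, 60, 120 and 180 minutes. Dilute immediately to limit further exposure and carryover.
5. Plate several dilutions, incubate them and count the colonies. Divide each count by the volume plated in millilitres and multiply by the dilution factor to obtain CFU/mL.
6. Calculate the log reduction as log10(starting CFU/mL ÷ CFU/mL at that time). Record empty plates as below the detection limit.
7. Plot each culture's curve, and confirm that the solvent controls grow normally.

**Action:** Read the curves directly, and give the class the earliest sampling time at which all three treated cultures show a log reduction of at least 2.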